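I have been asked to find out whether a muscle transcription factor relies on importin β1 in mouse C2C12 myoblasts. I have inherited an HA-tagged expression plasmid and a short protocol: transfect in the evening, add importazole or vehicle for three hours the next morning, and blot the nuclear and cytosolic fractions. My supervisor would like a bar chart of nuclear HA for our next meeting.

What would a shorter bar tell me? It could mean less import, or simply less protein. Three hours of importazole can be enough to reduce a transiently expressed protein overall, so I cannot count on the cytosolic band rising even if the block works.

I therefore need a second plasmid, encoding a non-nuclear HA protein under the same promoter, and I must treat it identically. It will show me both the general decline and the nuclear background.

After confirming clean fractions, I will normalise nuclear HA to lamin and cytosolic HA to GAPDH. Then I will divide the share of nuclear signal retained under drug by the share of cytosolic signal retained. That quotient belongs on the chart. I will claim impaired import only if it stays below one across at least three independent experiments, with no comparable nuclear loss in the control. I cannot trust it near background.

Will myoblasts show the decline at all? The evidence comes from HeLa cells, and findings elsewhere are mixed. I will compare treated and vehicle whole lysates for each plasmid, which also tests whether the control follows my factor.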